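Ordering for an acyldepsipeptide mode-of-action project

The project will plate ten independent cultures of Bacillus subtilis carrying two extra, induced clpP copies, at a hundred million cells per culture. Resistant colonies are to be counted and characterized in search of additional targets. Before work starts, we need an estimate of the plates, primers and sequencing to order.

1. Budget for roughly a thousand colonies, allowing severalfold either way. This strain yields about the single-copy frequency, one per million, with just one copy mutated per clone.

2. Include parental plates at the same multiple of each strain's minimal inhibitory concentration, to compare frequencies before scaling up.

3. Order ClpP blots with and without inducer and drug, because exposure makes the native copy dominate production.

4. Fund sequencing of every copy and promoter first. Native-copy mutants are highly resistant and added-copy mutants intermediate, so sample both classes before buying whole genomes.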